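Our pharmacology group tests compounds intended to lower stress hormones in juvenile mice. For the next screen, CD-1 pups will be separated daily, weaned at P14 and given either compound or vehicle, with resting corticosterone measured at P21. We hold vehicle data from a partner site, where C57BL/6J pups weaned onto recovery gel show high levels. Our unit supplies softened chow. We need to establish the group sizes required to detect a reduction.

High corticosterone in early-weaned pups can arise from their food as well as their rearing. Recovery gel that is low in protein and fat and lacks vitamins tends, when fed alone, to lower weight and raise the hormone. Moistened chow leaves both near normal, so our vehicle group might have no elevation for a compound to reverse.

1. Choose the diet first. Gel alone better supports an elevation, but the screen then concerns combined separation and nutritional stress. With chow, consider behavior or stress reactivity instead.

2. If reproducing the partner's model, match the product, formulation, amount, feeding window and chow access, because added chow weakens the effect. Check composition sheets, since some gels are complete. A starting regimen is one cup for up to four pups, or two for larger litters, replaced every two to three days.

3. Agree on humane endpoints for failure to grow, and record rescue chow as a treatment change. Do not replace chow with recovery gel to improve growth, because it can do the opposite.

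4. Pilot normally reared controls against separated pups on each candidate diet, using several litters each. Discounting the partner's effect cannot cover its disappearance, and the diet evidence comes only from C57BL/6J at P21. If the difference is near zero, reconsider the diet or outcome.

5. Calculate litters per group as 16 × (SD/difference)², for 80% power at two-sided α = 0.05. Use the SD of litter means, because littermates are not independent, and the reduction you aim to detect.

6. Add unseparated pups weaned early onto the same diet if you will claim that a compound counters separation itself.

7. Plot corticosterone against weight within each diet and sex. A rise confined to underweight pups suggests, without proving, a nutritional contribution. Normal values on chow do not indicate faulty technique.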